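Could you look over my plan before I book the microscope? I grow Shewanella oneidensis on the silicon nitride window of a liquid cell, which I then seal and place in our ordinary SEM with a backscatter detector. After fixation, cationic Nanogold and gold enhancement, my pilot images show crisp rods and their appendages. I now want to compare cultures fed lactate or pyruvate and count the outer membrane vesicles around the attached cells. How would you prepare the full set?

Add a heavy metal membrane counterstain after the gold, before you count anything. Gold alone can give crisp rods while leaving vesicles barely visible, probably because such small surfaces collect too little metal. Your liquid cell also relies on metal for contrast through a window, so both cultures could score low even if they differ.

Use this modified NCMIR stain, in which osmium binds lipid, thiocarbohydrazide anchors more osmium, and uranium and lead add contrast. Check that your holder tolerates the reagents, and allow two days. Work in a fume hood at room temperature unless stated.

1. Fix for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse.
2. Apply 6 µM cationic 1.4 nm Nanogold for 20 minutes.
3. Gold-enhance for 10 minutes.
4. Rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
5. Add 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes.
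6. Add filtered 1% thiocarbohydrazide for 20 minutes.
7. Add 2% aqueous osmium tetroxide for 30 minutes.
8. Leave in 2% aqueous uranyl acetate overnight at 4 °C.
9. Add 0.4% lead citrate for 2 minutes.
10. Seal in about 10 mg/mL glucose to scavenge radicals. Start at 30 kV, if your window permits, and up to about 20,000×.

Follow steps 2, 3 and 5–9 with three distilled water washes of three minutes each.

The evidence is qualitative and comes from one other species, so first image purified vesicles in your holder with and without counterstain. Stain a medium-only window to recognize precipitates, and confirm budding by negative-stain TEM.

Give counts per cell and per 100 µm². You will see only material retained within a few micrometers of the window, so measure the supernatant separately if you need total release.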